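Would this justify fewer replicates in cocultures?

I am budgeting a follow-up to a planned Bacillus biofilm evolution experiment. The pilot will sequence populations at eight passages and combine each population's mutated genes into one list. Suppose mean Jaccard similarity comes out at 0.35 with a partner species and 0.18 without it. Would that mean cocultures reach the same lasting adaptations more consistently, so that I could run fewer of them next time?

Best answer: Those numbers alone would not justify the cut. Your lists would include mutations seen at one passage and never again. When these land in genes that other replicates lack, they inflate the denominator of shared genes divided by total distinct genes. A treatment can thus score poorly while its enduring changes are just as repeatable.

This matters in B. velezensis pellicles grown with or without Stutzerimonas degradans. Even with a 5% cumulative frequency filter already applied, excluding such mutations lifts both similarities and the difference stops being significant. Treat that as a risk for your pairing.

Rebuild the lists from mutations detected in at least two passages, including ones that fluctuate. Recalculate the gap, test both versions by shuffling treatment labels among populations, and check whether adding back abundant last-passage arrivals matters.

Then compare the new gap with your 0.17. Near zero, your contrast depended on transients, and a larger unshared fraction in monocultures would point to dilution. Near 0.17 but nonsignificant, suspect reduced precision and don't conclude equality. Report both gaps, and keep replication equal unless the persistent lists support the difference.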